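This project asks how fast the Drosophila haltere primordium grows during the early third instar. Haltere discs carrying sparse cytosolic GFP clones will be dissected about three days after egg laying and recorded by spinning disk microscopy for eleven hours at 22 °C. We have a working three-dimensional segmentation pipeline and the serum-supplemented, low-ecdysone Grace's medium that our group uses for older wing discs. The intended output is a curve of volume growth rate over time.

Include adenosine deaminase (ADA) at 8.3 ng/ml in a pilot before collecting the main dataset. For 50 ml of medium, use 41.5 µl of freshly diluted 10 µg/ml enzyme, and record its specific activity.

Borrowing the medium unchanged could make halteres seem naturally slow. It was developed mainly for older discs, and young tissue can retain its shape in it while losing pace. One candidate cause is extracellular adenosine, which can restrain fly cell division and which ADA breaks down. The reported benefit is qualitative and concerns wing discs, so both its usefulness and its dose need checking in halteres.

Sibling discs will therefore enter enzyme or vehicle at dissection, with some of each left unimaged to reveal phototoxicity. The deciding outcomes will be mitoses and volume gain in the final hours. Each hourly volume will be a mean of three consecutive frames, and rates will be calculated as ln(V₂/V₁)/(t₂ − t₁).

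We will adopt ADA if growth lasts longer with it. If both groups stall, we will investigate oxygen supply, compression and insulin signalling.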